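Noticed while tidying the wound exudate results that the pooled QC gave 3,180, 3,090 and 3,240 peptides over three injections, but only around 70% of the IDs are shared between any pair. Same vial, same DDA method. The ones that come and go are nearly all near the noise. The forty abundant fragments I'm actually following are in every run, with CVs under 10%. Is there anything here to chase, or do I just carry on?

Carry on. Around 70% overlap between repeat injections is normal for DDA on a complex sample, and your totals are all within about 2.5% of their mean.

The instrument only has time to fragment some of the precursors it sees, and small differences in intensity and timing change which weak ones get picked. Others are picked but give borderline spectra that pass the score threshold in one run and miss it in the next. That is why the turnover sits near the noise, while your forty fragments appear every time with good CVs.

Just don't read a missing ID as evidence that a peptide is absent from a sample. If you later want to compare the weak ones, use match between runs or extract their precursor traces, and move to PRM for any that become important. For now, keep injecting the pool through the batches and keep these figures as your baseline. I'd only investigate if the totals fell steadily, or your forty began to drift or drop out.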